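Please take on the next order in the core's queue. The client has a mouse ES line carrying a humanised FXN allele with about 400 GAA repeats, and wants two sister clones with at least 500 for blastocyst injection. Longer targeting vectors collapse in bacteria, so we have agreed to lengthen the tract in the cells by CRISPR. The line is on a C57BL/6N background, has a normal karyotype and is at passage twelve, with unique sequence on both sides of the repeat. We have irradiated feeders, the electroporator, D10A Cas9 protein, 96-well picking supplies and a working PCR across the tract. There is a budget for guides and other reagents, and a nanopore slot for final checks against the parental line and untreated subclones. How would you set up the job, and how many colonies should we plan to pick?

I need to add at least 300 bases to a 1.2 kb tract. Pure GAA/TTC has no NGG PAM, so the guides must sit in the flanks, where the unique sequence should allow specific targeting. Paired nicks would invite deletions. That leaves one nick or one double-strand break. Do I have any grounds for preferring the enzyme we happen to own? Mechanism allows either to provoke copying out of register, so the answer has had to come from trying them. With long FXN tracts in mouse ES cells, D10A tends to yield no detectable expansions. Wild-type Cas9 cutting beside the repeat can give gains of a hundred copies or more in a few percent of clones, with most others keeping their length. The rate is poorly established and results differ between labs, so it needs checking here.

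I'll order wild-type protein and a guide cutting about 15 bp outside the tract, then electroporate nuclease and nickase separately. Sizing 96 colonies from each against untreated subclones will give a rough local yield. I'll plan on about 300 colonies altogether from the productive arm, probably the nuclease, and pick more if the rate looks nearer 1%. Two clones with at least 500 repeats by nanopore, sequenced flanks and normal karyotypes will go for injection.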